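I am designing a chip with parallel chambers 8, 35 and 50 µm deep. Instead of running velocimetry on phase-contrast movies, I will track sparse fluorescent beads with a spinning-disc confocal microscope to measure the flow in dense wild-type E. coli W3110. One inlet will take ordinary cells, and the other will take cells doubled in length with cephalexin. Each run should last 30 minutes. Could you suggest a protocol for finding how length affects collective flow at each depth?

A bead reports the flow around it, whether that flow comes from separate swimmers or from cells stuck together. That matters because people who elongate wild-type W3110 with cephalexin find that it can clump much more. Your two inlets could differ in stickiness as well as length, and the fluorescence images would show only beads.

1. Use W3110 Δflu in both inlets. It lacks Antigen 43, the adhesin behind this strain's ordinary clumping. Untreated, it resembles the parent in collective motion, and it swims normally when elongated. It has worked for length comparisons, though its clumping under the drug has not been measured alongside the parent's.
2. Grow two cultures in tryptone broth at 34 °C to an OD600 of 0.7. Add 0.01% cephalexin to one of them 1 h before harvest, to raise mean length from about 2 to 4 µm.
3. Give both the same washes and the same concentration of beads, and confirm that the cells swim.
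4. Match the suspensions at the highest volume fraction you will use. This takes about half as many long cells per millilitre.
5. View the cells themselves in transmitted light throughout the 30 minutes. Count clusters whose members remain attached, leaving out swirls that form and dissolve. This step is essential even with the mutant, since good swimming can coexist with clumps.
6. If either sample clumps, try removing debris or using a drug-free way to elongate the cells, then repeat the inspection. The sight of clumps will not tell you what made them.
7. Once both stay dispersed, track beads at mid-depth across your dilution series, comparing lengths only at the same volume fraction and depth.

At 35 and 50 µm, expect collective flow to grow more slowly with volume fraction for the long cells. At 8 µm, expect the two to agree. With dispersal confirmed, report that pattern as the effect of length.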